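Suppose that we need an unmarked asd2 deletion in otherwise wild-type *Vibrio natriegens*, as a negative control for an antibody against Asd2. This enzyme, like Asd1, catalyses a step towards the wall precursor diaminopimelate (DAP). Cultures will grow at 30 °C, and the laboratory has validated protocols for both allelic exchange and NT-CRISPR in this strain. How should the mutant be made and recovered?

Whether editing tools will work outside *E. coli* is the obvious question, but both are validated here. More interesting is that removing a biosynthetic gene can leave a cell reliant on an outside supply, which is useless unless it gets in. Acid similarly leaves coarse cellulose partly undissolved, probably because it penetrates slowly. When *V. natriegens* loses all DAP synthesis, added DAP appears not to save it, possibly for lack of import, so a complementing gene should precede the final deletion.

For an entry barrier to matter, however, the cell must need something from the other side. This mutant retains asd1, which supports growth alone. Delete asd2 by either method and recover colonies on ordinary salt-supplemented medium, without DAP or a complementing plasmid. Verify by PCR from outside the homology arms and by sequencing, then prepare the control lysate.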